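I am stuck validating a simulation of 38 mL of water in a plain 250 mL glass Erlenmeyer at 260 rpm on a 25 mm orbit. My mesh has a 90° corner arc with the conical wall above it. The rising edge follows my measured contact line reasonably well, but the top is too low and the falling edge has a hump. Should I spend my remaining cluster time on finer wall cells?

Spend it on one rerun with a corrected wall. Stopping the arc at 90° leaves a kink, which can pull the crest and tail down by a centimetre or more and produce that hump at junction height. Add your cone's angle from vertical, α, to the arc. The cone then starts tangentially at height r(1 + sin α) and radius R − r(1 − cos α), where r is the corner radius and R the maximum inner radius. Expect most of the gap to close. Resolving the water film or retuning surface properties would gain you little.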